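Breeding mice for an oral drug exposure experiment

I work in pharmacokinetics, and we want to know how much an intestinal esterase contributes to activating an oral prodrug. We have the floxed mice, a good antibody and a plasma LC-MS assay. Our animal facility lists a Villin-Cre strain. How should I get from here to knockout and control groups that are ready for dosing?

Most people take the facility's strain, confirm a deletion band and start dosing. The trouble is that partly deleted intestine gives that band too. Surviving enzyme-positive patches could activate enough prodrug to make the esterase look unimportant in plasma.

Villin-Cre strains can differ greatly. At the Lsd1 locus, the constitutive Robine transgene, Tg(Vil1-cre)20Syr, misses roughly one to four cells in ten and leaves mice looking normal. JAX 021504 removes the protein throughout the epithelium, producing poor growth and diarrhea. Put your effort into choosing and checking the driver.

1. Get the exact identity of the facility's strain. If it is the Robine constitutive line, 021504 is the better candidate.
2. Mate the driver to fl/fl mice, then mate Cre-positive fl/+ progeny to fl/fl. One pup in four should be a knockout, and one in four a Cre-negative fl/fl control.
3. Before scaling up, roll and stain duodenum, jejunum, ileum and colon from several knockouts. Stroma serves as a positive control only if it makes your esterase, so include control intestine.
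4. Work out the fraction of scored crypts that remain positive, keeping segments and animals separate. For a villus enzyme, score crypt-villus units. Continue only near zero, as there is no established safe cutoff, and replace the driver if patches recur.
5. Track weights from two weeks of age, since problems can emerge as pups move to solid food.
6. Score the dosed animals' intestines after the final bleed. Unchanged exposure in a mosaic animal cannot exclude a role for the enzyme.

For an adult cross-check, use Villin-CreERT2 with 2 mg of tamoxifen by gavage daily for five days, dosing controls identically. Validate it separately, and allow at least four weeks for old Paneth cells to clear. Adult loss may be milder than lifelong loss.

This advice extrapolates from one gene, and reports from other labs are mixed. Only staining will tell you how your allele behaves.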